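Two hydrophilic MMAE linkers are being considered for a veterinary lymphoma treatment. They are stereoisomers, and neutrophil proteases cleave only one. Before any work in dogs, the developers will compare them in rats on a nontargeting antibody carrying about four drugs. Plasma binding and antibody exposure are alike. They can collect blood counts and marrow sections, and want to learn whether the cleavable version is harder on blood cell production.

Dose weekly for four weeks and compare the conjugates on days 22 to 29. The reason follows from what lowers a count.

As a rough model, write the loss relative to vehicle after n doses as L(n) = A(h, n) + C(s, n). Here A is injury from nonspecific uptake, which appears early and rises with hydrophobicity h. C is injury from protease susceptibility s, which seems to start small and accumulate.

With hydrophobicity, loading and antibody exposure matched, subtracting the resistant group from the cleavable group cancels A. Because C should be near zero for the resistant linker, the difference is approximately C(s, n). At n = 1, this can be lost in animal variation, even if it would be large at n = 4.

Therefore give vehicle or 10 mg/kg intravenously on days 1, 8, 15 and 22. Count neutrophils and reticulocytes predose on days 8 and 22, then on day 29, when sternum and femur are graded for cellularity.

This split rests on little evidence, and the minimum n is unknown. Check that early counts agree and that histology confirms any late gap.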